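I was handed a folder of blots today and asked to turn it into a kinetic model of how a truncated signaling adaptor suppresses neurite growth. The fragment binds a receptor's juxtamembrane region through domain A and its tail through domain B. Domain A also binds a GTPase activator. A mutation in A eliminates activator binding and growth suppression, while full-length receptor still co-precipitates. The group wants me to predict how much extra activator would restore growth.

Any dose I predict assumes that the fragment works by depleting activator. Do the blots establish that? Domain B could hold the receptor by itself, so the mutant may also have lost its juxtamembrane contact. If occupying that region is what suppresses growth, extra activator might do nothing.

Before fitting, I'll request pulls of wild-type and mutant fragment against whole receptor, a tail deletion and a juxtamembrane deletion, with matched inputs. I need the very fragment used on the neurons, since isolated A might tolerate the mutation differently. The tail deletion tells me most, provided wild type binds it.

If each contact survives, I'll adopt activator depletion as a working model. If the juxtamembrane contact disappears, I must carry models for depletion, receptor occupancy and both together. I would then ask for truncations scored for binding and growth, since suppression without activator binding would count against simple depletion.

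Either way, these qualitative blots give me no binding constants. A numerical dose will have to wait for measured affinities and concentrations.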